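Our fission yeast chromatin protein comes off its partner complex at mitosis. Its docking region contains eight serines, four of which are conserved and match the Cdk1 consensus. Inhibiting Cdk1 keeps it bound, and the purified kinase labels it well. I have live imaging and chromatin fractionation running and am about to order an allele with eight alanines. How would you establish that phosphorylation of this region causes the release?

Serines in a docking region can serve both as phosphorylation sites and as part of the binding surface. Defects therefore need not increase as you replace more of them. Four alanines might lock your protein on, while eight weaken docking enough to restore apparently normal release.

Put the four-site Cdk1 mutant in the same order as your eight-site allele. Add overlapping pairs of consensus sites, those four plus a neighbour, the nonconsensus four alone, and glutamates at the consensus positions.

Measure growth, mitotic retention and chromosome segregation across the set, using wild type and the deletion, if it lives, for comparison. Follow the allele that clings most strongly. Release of its glutamate counterpart would strengthen your case, but glutamate is an imperfect substitute.

Repeat your labelling assay on the partial and full mutants. If the eight-site protein labels less yet behaves better, see whether it still dissociates with Cdk1 inhibited. The precedent for this kind of bypass is narrow, so test it before adopting the explanation.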